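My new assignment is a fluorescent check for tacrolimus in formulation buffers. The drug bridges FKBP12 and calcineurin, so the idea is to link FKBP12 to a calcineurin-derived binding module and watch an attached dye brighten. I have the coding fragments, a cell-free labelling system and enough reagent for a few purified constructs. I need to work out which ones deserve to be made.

My instinct is to fix one order and try one dye against two, since two can help antibody sensors. But in purified rapamycin sensors joining FRB to FKBP12, a second dye in the linker cuts the fold response. Those sensors also respond more to the drug when a single N-terminal dye is followed by FRB, the partner with more tryptophans. My reagent looks better spent on domain order.

Sharing FKBP12 doesn't establish that those preferences carry over to calcineurin, and a tryptophan count only gives me a first guess. I'll count them in my actual fragments and lead with the richer one, then build the reverse as well. Each gets one N-terminal ATTO520, a short flexible spacer and an unlabelled linker.

I'll put both on one plate at equal sensor concentration, with saturating tacrolimus in some wells and solvent alone in others. For each, I'll divide the drug reading by the solvent reading, since raw brightness won't tell me which responds more. Whichever gives the higher ratio becomes my assay reagent.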